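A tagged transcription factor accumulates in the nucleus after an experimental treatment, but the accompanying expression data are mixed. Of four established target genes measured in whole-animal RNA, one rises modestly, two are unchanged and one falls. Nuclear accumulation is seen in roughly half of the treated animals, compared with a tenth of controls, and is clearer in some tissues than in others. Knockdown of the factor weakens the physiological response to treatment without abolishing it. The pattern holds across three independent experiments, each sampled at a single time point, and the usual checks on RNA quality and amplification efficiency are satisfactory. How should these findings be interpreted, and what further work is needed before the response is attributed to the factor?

The factor probably contributes to the response, but you haven't yet shown that it acts through these genes. Activation in some tissues of half the animals is easily diluted in whole-animal RNA. A single time point may also miss the peak, and factors often regulate different targets under different stimuli.

I'd proceed in this order.

1. Run a time course of localisation and expression, for example at 0, 1, 3, 8 and 24 hours, with a known activator as a positive control.

2. At the best time, measure targets with and without treatment in control and factor-depleted animals. This is the key test, since dependent changes, including the fall, should shrink. Test the interaction between treatment and depletion.

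3. Examine the responding tissues using reporters, in situ hybridisation or dissection. If these targets remain flat, use RNA sequencing to find better ones.

4. Repeat the physiological assay with a null allele, or a degron if the factor is essential. A remaining response suggests a parallel pathway, whereas complete loss suggests your knockdown was incomplete.

5. Rescue with the tagged factor at native levels, which checks both specificity and tag function.

Loss and rescue, together with factor-dependent transcription, would justify saying that the factor mediates at least part of the response.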